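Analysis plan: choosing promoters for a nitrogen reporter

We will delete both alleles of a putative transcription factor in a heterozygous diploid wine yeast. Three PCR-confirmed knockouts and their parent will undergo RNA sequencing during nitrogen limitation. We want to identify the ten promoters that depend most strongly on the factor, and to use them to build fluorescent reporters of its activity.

Strain genomes will be checked before any RNA is collected. All recovered knockouts of a gene can carry loss of heterozygosity (LOH) over most of its chromosome, undetected by deletion PCR. This occurs at *KSR1* in SC5314-derived *Candida albicans*, which is reason to check our yeast. Expression changes caused by shared LOH would replicate across knockouts and could put the wrong promoters on our list.

1. We will genotype a few parental heterozygous sites next to the gene and along both arms. The panel will comprise the parent, every knockout and unscreened control clones edited by the same method.
2. We will sequence the genome of each strain intended for RNA work together with its immediate parent.
3. At each site heterozygous in the parent, we will plot alternate reads divided by total reads against position. Runs moving from about 0.5 to 0 or 1 will be called LOH, and the gene's flanks will be inspected for short tracts.
4. We will calculate copy number in 500-base windows as 2 × mean window depth / median nuclear depth. LOH at about two copies is copy-neutral, whereas one copy throughout indicates chromosome loss.
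5. Knockouts that retain parental heterozygosity and show no other suspect changes will proceed to expression analysis.

Should none qualify, the controls will guide the next attempt. LOH in controls too will prompt us to try another editing method or screen more clones. LOH only in knockouts will leave open whether the factor is essential, and we will first try a conditional shut-off in a verified heterozygous background.

Knockouts with extensive LOH will be reported as viable in that altered background, with any phenotypes regarded as confounded. The ten promoters will be ranked solely on expression in strains that preserve the parent's heterozygosity.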